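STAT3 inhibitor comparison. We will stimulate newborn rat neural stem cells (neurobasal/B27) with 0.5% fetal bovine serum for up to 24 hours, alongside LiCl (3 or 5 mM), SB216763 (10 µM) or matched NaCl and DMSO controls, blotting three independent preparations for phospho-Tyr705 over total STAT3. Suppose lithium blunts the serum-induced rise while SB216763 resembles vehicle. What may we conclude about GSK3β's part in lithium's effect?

Phospho-Tyr705 reports the balance between tyrosine kinases, chiefly JAKs, and phosphatases. GSK3β can influence it only indirectly. If lithium acted simply by inhibiting GSK3β, another effective inhibitor should also blunt the rise, while the NaCl control accounts for added salt and osmolarity.

The main risk is that inactive SB216763 would also resemble vehicle, and this blot cannot show whether GSK3β was inhibited. Albumin in B27 could bind some compound, but 10 µM is a standard effective concentration in protein-containing media, and 0.5% serum adds little binding capacity. Lithium at 3 to 5 mM inhibits GSK3β only partly, so SB216763 would have to lose most of its activity to fall well short of it. That is unlikely with a sound stock, and probing the same lysates for β-catenin accumulation or reduced glycogen synthase phosphorylation would document it.

The result supports the conclusion that GSK3β inhibition alone does not explain lithium's suppression of STAT3 phosphorylation, and that lithium most likely acts through another target. It does not identify that target or strictly exclude a contributing role for GSK3β, which would require testing whether lithium still works after GSK3 depletion.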